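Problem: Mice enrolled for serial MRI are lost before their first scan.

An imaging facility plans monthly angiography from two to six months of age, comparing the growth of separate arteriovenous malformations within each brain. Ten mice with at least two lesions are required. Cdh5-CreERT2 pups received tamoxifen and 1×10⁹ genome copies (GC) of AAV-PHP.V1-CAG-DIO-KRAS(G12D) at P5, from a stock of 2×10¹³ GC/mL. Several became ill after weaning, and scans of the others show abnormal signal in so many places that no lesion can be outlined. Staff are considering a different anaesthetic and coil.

The likely cause is about thirty times too much vector, which no scanner adjustment will fix. Although 1×10⁹ GC is small by gene-delivery standards, malformations grow from rare initiating events, and this amount seeds something like sixty per brain. Serial imaging needs a few lesions in a long-lived animal.

1. Assess the current mice against your humane endpoints. At necropsy, examine the brain, and also the spinal cord and spleen, which can bleed.

2. Set the next dose from the count you want, using mean lesions ≈ dose/(1.6×10⁷ GC). Start near 3×10⁷ GC per pup for about two. Merely halving the present dose would still leave dozens.

3. Pilot the lot at 1×10⁷, 3×10⁷ and 1×10⁸ GC. The formula has little data behind it and titres vary, so verify counts, spacing and survival to six months yourself. Recalibrate if the injection age, capsid, promoter or background changes.

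4. Dilute the stock in PBS with 0.001% Pluronic F-68, first 1:100 and then 1:20. Mix three parts of this with seven parts diluent to reach 3×10⁹ GC/mL.

5. Inject 10 µL retro-orbitally under anaesthesia at P5, and give 100 µg tamoxifen in corn oil subcutaneously at that session. Give Cre-positive controls empty vector and tamoxifen.

6. Enrol enough pups to cover deaths and unsuitable brains. A Poisson mean of 1.9 leaves about 57% with two or more lesions. If survival is 80%, ten usable mice require 10/(0.80 × 0.57), or 22 Cre-positive pups. Add a margin and substitute your pilot values.

7. Scan the entire brain, since lesion sites are unpredictable. Some lesions span only 300–500 µm and may escape MRI, so check a subset by latex infusion and clearing, confirming feeding arteries and draining veins.

If dozens of lesions or deaths around weaning recur, lower the dose at least another tenfold.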